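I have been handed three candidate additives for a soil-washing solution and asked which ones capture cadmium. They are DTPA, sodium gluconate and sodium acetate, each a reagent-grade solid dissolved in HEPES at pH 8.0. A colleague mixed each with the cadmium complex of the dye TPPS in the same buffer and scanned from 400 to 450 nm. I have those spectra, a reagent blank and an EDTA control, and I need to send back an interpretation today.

Free TPPS absorbs at 414 nm and its cadmium complex at 432 nm, so cadmium removal shows clearly only if the released dye keeps its own spectrum. Proteins can spoil this by binding the dye and shifting it toward the complex's band. With a protein sample, I would call a missing 414 nm peak inconclusive and repeat with 0.1% SDS to suppress that interaction.

These samples, though, are small molecules in buffer. There is no protein to catch the dye, so I have no reason to add detergent and can use the existing scans.

I will first check that the blank peaks at 432 nm and that EDTA brings up the 414 nm band. Then I will subtract the blank from each spectrum. A gain at 414 nm with a loss at 432 nm means that the additive removed cadmium. No change means that it did not compete detectably under these conditions. That still allows weak or slow binding, so I will word the report accordingly and keep it qualitative.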